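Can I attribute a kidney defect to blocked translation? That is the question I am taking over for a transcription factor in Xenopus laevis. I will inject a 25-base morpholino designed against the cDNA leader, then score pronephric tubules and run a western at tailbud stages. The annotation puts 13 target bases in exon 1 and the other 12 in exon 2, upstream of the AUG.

Targets like mine arise because cDNA joins exons that an intron separates in pre-mRNA. Each half looks too short to bind usefully, yet such an oligo can cause retention of that intron with about 12 consecutive bases paired. The evidence, from this species, is narrow and gives neither a frequency nor a threshold. My western could look the same either way.

I'll confirm the genomic position, then run RT-PCR across intron 1 at my scoring dose, adding an intronic primer if it is long. Primers in exons 1 and 3 will cover skipping if exon 2 is internal. Since DNA and ordinary precursor mimic retention, I need DNase, a tube without reverse transcriptase, and enrichment over control-injected siblings before sequencing.

Decay could hide abnormal RNA, so I'll quantify normal message against a reference. I'll also try a non-overlapping morpholino and check close paralogues' splicing.

Loss of normal message alone would be ambiguous. If retention is enriched, I'll call this a splice blocker that might inhibit translation as well.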